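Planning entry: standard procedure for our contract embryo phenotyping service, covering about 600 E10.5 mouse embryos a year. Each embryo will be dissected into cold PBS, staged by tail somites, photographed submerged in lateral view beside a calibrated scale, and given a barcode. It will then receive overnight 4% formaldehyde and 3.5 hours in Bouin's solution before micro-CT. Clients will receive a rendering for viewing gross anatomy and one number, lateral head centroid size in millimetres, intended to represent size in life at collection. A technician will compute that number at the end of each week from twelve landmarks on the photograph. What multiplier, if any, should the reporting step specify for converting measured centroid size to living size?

What matters for your number is the state of the embryo when its landmarks are recorded. It first goes from the uterus into cold PBS, which is close to isotonic. Circulation stops and the brain vesicles may relax slightly, but over an ordinary dissection and somite count there is little reason to expect an appreciable change in head dimensions, and no basis for a fixed correction.

You then photograph it submerged. The liquid supports the soft head and prevents the drying and flattening that would occur in air. The calibrated scale beside it converts pixels to millimetres. A tilted head or an imprecisely placed landmark can introduce some error, but that belongs to routine positioning and digitising, and a common multiplier would not repair it. The barcode then ties that image to the specimen.

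Only afterwards does the embryo enter formaldehyde and Bouin's solution. Although findings vary from lab to lab, these can shrink embryonic tissue substantially and unevenly, which would matter if you took coordinates from the micro-CT volume. In your workflow, however, the scan supplies only a rendering for viewing gross anatomy. None of its dimensions enters the reported value.

At the end of the week, your technician returns to the photograph, which still shows the fresh embryo however much the specimen has since changed. Centroid size is the square root of the summed squared distances of the twelve landmarks from their centre, so calibrated coordinates already give it in millimetres. It is a two-dimensional measure, as your description of it as lateral implies. Applying a shrinkage factor would inflate every result to compensate for a loss that the measurement never experienced.

Specify no multiplier, equivalent to a factor of 1.00, and report lateral head centroid size directly from the calibrated photograph of the fresh, unfixed embryo. I am confident that this is an appropriate measure of size in life at collection.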